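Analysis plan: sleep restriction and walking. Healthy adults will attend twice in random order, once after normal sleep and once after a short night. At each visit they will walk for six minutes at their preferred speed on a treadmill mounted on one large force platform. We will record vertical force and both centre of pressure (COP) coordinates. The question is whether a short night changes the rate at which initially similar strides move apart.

**Primary outcome.** We will fit short-term divergence exponents between 10% and 90% of each divergence curve's height.

**Rationale.** The rapid rise is expected to last around 0.5–0.75 stride in vertical force and 1.5–2 strides in mediolateral COP. Anteroposterior COP should take longest despite repeating with every step, so periodicity cannot supply the window. A shared one-stride fit would run into the force plateau while leaving both COP rises unfinished.

**Preparation.** Every visit will contribute 150 strides, left unfiltered and interpolated by spline to 200 samples per stride. Each signal will receive its own embedding delay, at the first minimum of mutual information. False nearest neighbours will be used to check a dimension of five.

**Estimation.** Every embedded point will be paired with the closest point from a different cycle. We define y(t) as the mean natural log distance between partners after t strides. Tracking will continue until the plot levels off, with the longest allowance for anteroposterior COP. With R = max(y) − y(0), the regression will start where y first reaches y(0) + 0.1R and stop where it first reaches y(0) + 0.9R. Slopes will be expressed per stride.

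**Quality control.** The expected timings are visual estimates from a single setup. An analyst blind to sleep condition will therefore verify that every fitted line covers the rapid rise. Curves whose height comes mainly from a prolonged, gradual climb will be reported as unsuitable for this rule.

**Statistics.** For each signal, a mixed model will include sleep condition, visit and a participant intercept. We will test speed as a covariate because it can conceal condition effects, particularly for vertical and anteroposterior exponents.

**Sensitivity.** Height-based fitting is consistent but is not known to be more reliable. We will repeat it with 15–85% limits and different tracking lengths, and tabulate conventional step and stride slopes for comparison with the literature.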